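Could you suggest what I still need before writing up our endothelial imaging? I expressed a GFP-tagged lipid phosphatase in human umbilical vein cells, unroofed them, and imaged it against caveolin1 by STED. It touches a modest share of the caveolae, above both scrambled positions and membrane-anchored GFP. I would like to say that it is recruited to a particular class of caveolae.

Add clathrin as a third color in the same sample. Caveolae often abut clathrin coats, so a coat protein can pass both your controls and overlap about 20% of caveolae, just like a real subset partner. Score each caveola for phosphatase within about 75 nm of its center, then compare those near and far from clathrin. Begin 100–150 nm from the coat edge and vary this unvalidated cutoff. Claim recruitment only if signal persists at distant caveolae and exceeds chance and a parallel dynamin2 sample, your clathrin-associated reference.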